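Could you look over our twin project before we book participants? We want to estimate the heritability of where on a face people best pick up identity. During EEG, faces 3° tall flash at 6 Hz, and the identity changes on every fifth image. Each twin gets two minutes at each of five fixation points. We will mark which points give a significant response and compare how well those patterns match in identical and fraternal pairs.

Enlarge the faces to about 6.7°, where individual detection plateaus, before recording any twins. At 3° the identity response is so faint that only around one adult in seven will pass at all five points. Your patterns could then reflect chance threshold crossings, obscuring any family resemblance. Nor can you count on small faces to erase fixation effects.

Verify that most pilot participants pass everywhere, and that their amplitude profiles repeat, before estimating heritability. For a single overall measure, fixation just below the nasion is a sensible choice, though support for its superiority is thin.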